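Staining for two identity markers is meant to tell stem cell researchers whether a batch of pancreatic progenitors is fit to use. Well-stained batches can nevertheless make almost no insulin-producing cells, possibly through altered patterning. Protocols must therefore be approved on final yield, because an intermediate state certifies only the steps already taken.

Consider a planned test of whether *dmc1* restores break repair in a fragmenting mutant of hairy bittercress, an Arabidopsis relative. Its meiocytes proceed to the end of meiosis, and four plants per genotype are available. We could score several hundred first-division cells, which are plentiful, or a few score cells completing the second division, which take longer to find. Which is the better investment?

The larger sample is drawn from an intermediate state, where future failures still resemble successes, and numbers cannot remove that bias. Whole univalents correspond to well-stained progenitors, and unbroken separated chromatids to final yield. The first option may thus report rescue where repair is still defective.

Take the second. Arabidopsis univalents can conceal damage until sister chromatids separate, probably because cohesion binds the fragments in place, and a relative should be suspected of doing likewise. Count fragments in 50 or more cells at anaphase II to early telophase II for wild type, both singles and the double, using plants as replicates. Provided that breaks are shown to form, fragmentation near the *dmc1* level indicates repair. Confirm that seed set also approaches that of *dmc1*.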